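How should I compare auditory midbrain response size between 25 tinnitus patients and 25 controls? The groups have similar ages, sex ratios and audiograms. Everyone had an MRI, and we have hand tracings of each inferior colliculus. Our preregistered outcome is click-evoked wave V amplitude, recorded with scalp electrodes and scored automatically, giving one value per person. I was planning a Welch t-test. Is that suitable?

Yes, go ahead with the Welch test.

Hand tracings become a concern when they determine which fMRI voxels supply the amplitude of a small nucleus. There, a few voxels can carry the whole measurement, and limited evidence suggests that changing the outline can move patients' values more than controls' values. You would then repeat the extraction with a common template, varying outline and voxel selection separately, before claiming a difference.

Your amplitude comes from scalp electrodes. No outline or voxel enters its calculation, so redrawing every colliculus would leave every value unchanged. The ordinary analysis applies.

1. Apply your preregistered artifact and exclusion rules to both groups, and keep one amplitude per participant.
2. Plot the individual values by group, looking for recording errors, extreme outliers or severe skew.
3. Calculate each group's mean m, standard deviation s and size n.
4. Calculate the difference d = m₁ − m₂. With v₁ = s₁²/n₁ and v₂ = s₂²/n₂, its standard error is SE = √(v₁ + v₂).
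5. Calculate t = d/SE. The degrees of freedom are (v₁ + v₂)² / [v₁²/(n₁ − 1) + v₂²/(n₂ − 1)]. Use a two-sided test unless you registered otherwise.
6. Form the 95% confidence interval as d ± t* × SE, where t* is the 97.5th percentile of the t distribution with those degrees of freedom.
7. Report both means and standard deviations, the difference in microvolts, its interval and the p-value.

Describe the result as a difference in wave V amplitude, since a scalp potential does not isolate one nucleus. If the interval includes zero, say which effect sizes remain compatible with your data. If patients do show larger responses, bear in mind that reduced sound tolerance often accompanies tinnitus and could contribute to the association.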